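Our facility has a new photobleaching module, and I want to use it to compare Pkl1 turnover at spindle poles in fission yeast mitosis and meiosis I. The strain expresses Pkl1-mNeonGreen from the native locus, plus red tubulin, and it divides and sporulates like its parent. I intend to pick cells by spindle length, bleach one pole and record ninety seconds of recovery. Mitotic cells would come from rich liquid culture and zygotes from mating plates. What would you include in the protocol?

A tagged motor can support ordinary mitosis and spore formation while working poorly in meiosis I. A slower or faster recovery in zygotes could therefore reflect a disturbed spindle, and a ninety-second clip would rarely reveal that. With Pkl1-3×GFP, meiotic metaphase spindles are short, that phase is extended, and anaphase protrusions are close to universal. Your fluorophore may behave differently, as evidence covers few constructs, but plan for partial loss of function. Length alone may also stage cells incorrectly.

Find a trustworthy bleaching window first.

1. Pair your strain with one that has native Pkl1 and the same red tubulin. Make protrusions an explicit scoring category, since measuring between poles overlooks them.
2. Without bleaching, record both strains during rich-medium mitosis, mitosis on mating medium and meiosis I. Your current design changes medium and division together, and the vegetative cells among your zygotes let you separate them.
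3. Run these recordings for three to four hours at one stack per minute, continuing until spindles disassemble so that late faults are included.
4. Mark assembly, metaphase plateau and anaphase elongation on each trace. Test each phase for changes in duration, length, speed and defect rate against the untagged strain on identical medium. Start with about twenty cells per group, remembering that a clean sample of n leaves an upper limit near 3/n.
5. Bleach only in a phase that matches in both divisions. Late assembly is the likeliest candidate. Stage cells by following spindle growth, and use mating-medium mitoses as the direct comparison.
6. To relate recovery to motor abundance, use the unbleached movies one minute before the plateau. Integrate background-corrected line scans from sum projections and divide green by red, since meiotic spindles hold more tubulin.

If you need turnover in an affected phase, build another fusion and put it through the same checks. Report recovery times and intensities as properties of the fusion, which may differ from native Pkl1.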